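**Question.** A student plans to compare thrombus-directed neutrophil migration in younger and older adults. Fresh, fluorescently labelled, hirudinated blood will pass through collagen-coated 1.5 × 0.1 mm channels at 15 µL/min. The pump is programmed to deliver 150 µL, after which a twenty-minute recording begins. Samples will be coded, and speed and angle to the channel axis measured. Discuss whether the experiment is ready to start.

**Model answer.** The programmed volume lasts ten minutes, so observation begins just as the system ceases to be driven. A chemical pattern that is held in shape by continuous input spreads out and fades without it, and any behaviour guided by that pattern fades too.

In this chamber, the pattern is probably a plume of attractant trailing from each growing thrombus. Stationary blood neither shapes a plume nor keeps delivering platelets. Both age groups would look poorly directed, and a real difference could be missed.

The plan needs revising, because healthy neutrophils slow down and stop favouring the upstream direction when flow ends, although blood and thrombi are still present. The rate is correct, since Q = γwh²/6 gives a wall shear rate of 100 s⁻¹. The student should program 450 µL, load that amount plus dead volume, and record between minutes ten and thirty with the pump running. Thrombi should be segmented at successive times, and upstream bias confirmed in healthy controls before the groups are compared.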